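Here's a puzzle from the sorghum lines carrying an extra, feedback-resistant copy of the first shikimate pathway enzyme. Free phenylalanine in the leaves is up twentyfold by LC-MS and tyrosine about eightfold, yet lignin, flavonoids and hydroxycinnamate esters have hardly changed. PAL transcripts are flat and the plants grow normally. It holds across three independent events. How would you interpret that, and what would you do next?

My best bet is that you have relieved the limit on aromatic amino acid supply, but supply wasn't what limited phenylpropanoid synthesis in these leaves. Control probably sits at PAL and beyond, set by developmental demand. Three events make an insertion effect unlikely. A twentyfold rise in a small pool can also represent little carbon compared with lignin, which fits the normal growth.

I'd consider four explanations:

- Entry capacity is limiting. PAL and the bifunctional grass enzyme PTAL may be near saturation or restrained after transcription. If so, raising their activity should draw down the surplus.
- Part of the phenylalanine is really arogenate. Deregulating this enzyme can build up arogenate, which becomes phenylalanine in unbuffered or acidic extracts and can inflate the rise severalfold. That needs checking in sorghum, and wouldn't explain the tyrosine.
- The surplus is stored away from the cytosolic PAL and PTAL, probably in the vacuole or in cells that make little lignin. You would then need to change transport or where the transgene is expressed.
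- Flux has risen, but into products you haven't measured. In sorghum, check dhurrin, which is made from tyrosine and can be a large sink in young tissue.

Start by comparing your usual prep with methanol/chloroform extraction, separating the phases with pH 10 buffer and keeping the extract alkaline. Resolve arogenate by HILIC, since it also gives phenylalanine ions in the spectrometer. If phenylalanine falls and arogenate rises, use the alkaline prep from then on.

Search the extracts you already have for dhurrin, tryptophan, phenyllactate and amino acid conjugates. Then assay PAL and TAL activity in desalted extracts from all three events and their null segregants, using about five plants each, harvested at the same time of day. Include elongating internodes, since mature leaves have largely finished lignifying.

The most informative next experiment is to raise demand. Challenge seedlings with a fungal elicitor or Colletotrichum and measure 3-deoxyanthocyanidins and phenylalanine at 0, 24, 48 and 72 hours. If the transgenics make more product than the nulls, the extra supply is usable and demand was limiting. Crossing to a PAL or SbMyb60 overexpressor would then be a sensible route to more phenylpropanoids.

If they respond alike, feed carbon-13 phenylalanine for a few hours and follow it into hydroxycinnamates, correcting for precursor enrichment because the larger pool will dilute the label and mimic lower flux. Save nonaqueous fractionation for last, if storage still looks likely.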